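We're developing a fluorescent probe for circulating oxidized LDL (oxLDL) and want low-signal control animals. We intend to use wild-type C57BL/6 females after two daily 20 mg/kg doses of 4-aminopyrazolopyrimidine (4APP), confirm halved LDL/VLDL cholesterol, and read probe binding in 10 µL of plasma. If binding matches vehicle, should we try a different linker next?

Consider how that control is certified. You count all of a population, although the probe sees only a mark on some members. Thinning a population needn't remove any signal if those left become more heavily marked.

Here the mark is oxidation, which can roughly double per unit of LDL when 4APP halves the LDL. This is unexplained and not widely tested, but it means that an accurate probe could read about 100% of vehicle. You might redesign a reagent that works.

Test the control first, because cholesterol can't establish that it is low in oxLDL. Stabilize fresh plasma with EDTA and antioxidants, and compare equal volumes by an independent immunoassay using E06, an antibody to oxidized phospholipids. Include anti-apoB and native and oxidized LDL standards. If oxLDL per mL is undiminished, try mice deficient in the oxidase Nox2, with and without 4APP. Expect reduced but detectable oxLDL, and verify that reduction per mL before judging the probe against it.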